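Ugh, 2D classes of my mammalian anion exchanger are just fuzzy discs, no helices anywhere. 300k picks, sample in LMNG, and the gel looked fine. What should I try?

My best bet is that the alignment is locking onto the micelle, since most anion exchangers have little ordered mass outside it. A clean gel only establishes purity. In order of likelihood:

1. The protein signal is too weak. Keep thin ice with CTF fits better than 4 Å and re-extract at about 2 Å per pixel. In cryoSPARC, try 150 classes, 40 to 60 iterations, a batch size of 400 per class, a snug circular mask and force max over poses/shifts off. Reclassify the best side views, where helices show first, and train Topaz on them.

2. Many picks are empty micelles. LMNG concentrates with the protein, so run SEC at about 0.001 to 0.002% and concentrate only the peak, as little as possible.

3. The protein is unstable or the dimer is dissociating. Add CHS or switch to GDN, and include an inhibitor, such as DIDS if yours is sensitive.

Reprocess first, and meanwhile run leftover grid sample on SEC. Emerging helices point to the first cause, while a broad or shifted peak suggests the third. A sharp peak with discs too small for your predicted dimer suggests empty micelles.

If a fresh sample in thin ice still gives nothing, move to nanodiscs and add a Fab or nanobody to anchor the alignment.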